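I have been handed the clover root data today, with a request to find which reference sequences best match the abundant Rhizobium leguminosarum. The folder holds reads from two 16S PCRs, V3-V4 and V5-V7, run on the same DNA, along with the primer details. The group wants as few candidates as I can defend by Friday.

My instinct is to combine everything, but joint reconstruction fits read counts, so uneven amplification or sequencing errors could add references. One region might resolve this species better. I will reconstruct the community from each region and from both, with matching settings. For each run, I will split all this species' group frequencies equally among their members, normalize within the species to p, and calculate exp(−Σ p ln p). I will report all three ambiguities and provisionally keep the lowest run's candidates, checking them against both regions' reads because narrow lists can be wrong.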